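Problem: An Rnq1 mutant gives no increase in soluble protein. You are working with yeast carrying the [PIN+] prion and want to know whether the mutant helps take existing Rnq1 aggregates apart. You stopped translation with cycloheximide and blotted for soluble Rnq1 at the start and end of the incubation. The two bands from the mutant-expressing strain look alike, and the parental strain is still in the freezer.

Possible cause: Aggregates go on capturing monomer after synthesis stops. If that normally drains the soluble pool, extra release may merely hold it level.

Remedy: Thaw the parent, because its behavior sets the baseline.

1. Match the prion variant and total Rnq1 expression between strains, and pilot the timing in wild type, starting near 100 minutes.
2. Sample at least five log-phase cultures per strain. Split each between cycloheximide alone and cycloheximide plus 3 mM guanidine hydrochloride, which inhibits Hsp104, then sample again.
3. Calculate R = soluble after / soluble before.
4. Infer enhanced release only if the mutant's R is significantly higher than the wild-type R and guanidine significantly lowers it, restoring the decline. The mutant's R need not exceed 1.

A restored decline argues against a mutant that simply cannot join aggregates. Wild type with guanidine shows the inhibitor's general effect.

Caution: This approach rests on one Sup35 mutant and a kinetic model. For Rnq1, establish the baseline yourself, and check on semi-denaturing agarose gels that guanidine leaves polymers larger.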